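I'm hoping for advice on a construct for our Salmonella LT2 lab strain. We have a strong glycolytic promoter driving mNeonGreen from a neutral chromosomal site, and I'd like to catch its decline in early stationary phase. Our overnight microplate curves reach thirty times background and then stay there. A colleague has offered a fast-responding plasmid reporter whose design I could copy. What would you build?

I would add an ASV degradation tag to your present fusion. Your colleague's design may use AAV or LVA, and success on a plasmid won't predict success in the chromosome, where either can extinguish a strong reporter. ASV is nominally slow, but mNeonGreen is so readily destabilized that you should get roughly hourly halving with usable brightness. That hasn't held for everyone, so check that it clears nonfluorescent background, then halt translation in early stationary phase and follow its background-subtracted signal per optical density relative to your untagged strain.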